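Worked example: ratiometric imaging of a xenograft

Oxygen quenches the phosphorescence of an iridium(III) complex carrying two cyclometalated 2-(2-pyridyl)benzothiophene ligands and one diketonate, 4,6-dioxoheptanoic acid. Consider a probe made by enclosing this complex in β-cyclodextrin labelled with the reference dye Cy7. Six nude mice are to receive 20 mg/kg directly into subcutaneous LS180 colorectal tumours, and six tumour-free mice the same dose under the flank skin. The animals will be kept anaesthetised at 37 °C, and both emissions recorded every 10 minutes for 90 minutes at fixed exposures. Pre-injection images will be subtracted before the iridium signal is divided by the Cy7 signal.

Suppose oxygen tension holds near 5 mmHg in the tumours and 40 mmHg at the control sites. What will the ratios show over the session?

The iridium-to-Cy7 ratio will be higher in the tumours than at the control sites, and it will stay roughly steady in each group once the injected fluid has equilibrated with the tissue. The earliest readings may be lower because the solution brings some dissolved oxygen with it.

Oxygen quenches the long-lived iridium triplet state but barely affects the brief fluorescence of Cy7. By the Stern–Volmer relation, the tumour ratio exceeds the control ratio by a factor of (1 + 40K)/(1 + 5K), where K is the quenching constant per mmHg. For an illustrative K of 0.03, that is about 1.9, although the actual value requires calibration. As the probe spreads and drains, both signals may fade, but division largely cancels their shared decline.

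Could tumour acidity, peroxide or glutathione alter the complex enough to imitate this difference? They would have to transform a substantial fraction within 90 minutes. Tumour extracellular pH is roughly 6.5 to 7, far milder than the acid conditions used to strip off a diketonate. Peroxide is at most in the micromolar range, and this chelated iridium(III) centre exchanges ligands slowly, even with thiols present. Breakdown would also tend to dim the phosphorescence, whereas low oxygen brightens it. Degradation is therefore not a credible source of the contrast.

The sustained higher ratio in the tumours reflects their lower oxygen tension.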